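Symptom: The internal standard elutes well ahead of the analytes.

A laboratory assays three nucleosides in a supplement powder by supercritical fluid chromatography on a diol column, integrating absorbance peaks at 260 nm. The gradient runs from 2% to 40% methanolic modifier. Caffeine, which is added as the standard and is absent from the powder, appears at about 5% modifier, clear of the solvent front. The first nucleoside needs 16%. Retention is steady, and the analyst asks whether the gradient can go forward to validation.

This pattern arises because caffeine is held weakly by the diol phase, whereas the more polar nucleosides need considerably more methanol to move. The low start keeps caffeine away from the injection disturbance, and the gap follows naturally.

Such a gap deserves attention when areas come from electrospray mass spectrometry. A spray fed mostly CO2 can pulse, even with make-up solvent, so an early standard may give erratic areas at a constant retention time and spoil every ratio. In that case, the start is moved to a few points below the first analyte's modifier level.

Here the areas come from absorbance at 260 nm. They are measured in a pressurised flow cell, and no spray contributes to the signal.

Keep the 2% start and validate as usual. Inject about six replicates to establish repeatability, check an unspiked sample for interference at caffeine's position, and confirm resolution and recovery. Then plot the analyte-to-caffeine area ratio against concentration for each nucleoside and read the samples from those calibration lines.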